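How can a boiled enzyme keep an insect alive? Leaf beetle larvae lacking a digestive enzyme survive better when fed a replacement, but even inactive protein helps somewhat, probably as accessible food. A comparison with vehicle awards the whole rescue to catalysis. In general, omitting a treatment tests everything it contains at once.

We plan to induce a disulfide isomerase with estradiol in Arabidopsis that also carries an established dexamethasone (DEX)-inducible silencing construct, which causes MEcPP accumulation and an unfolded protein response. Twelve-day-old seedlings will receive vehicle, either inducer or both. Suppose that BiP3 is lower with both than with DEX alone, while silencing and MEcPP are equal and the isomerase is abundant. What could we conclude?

This treatment also contains two things, a protein and the compound that summons it, and the control lacks both. Whichever one acts, the interesting one will get the credit. The isomerase corresponds to catalysis, and estradiol exposure to the incidental meal. Concluding that the isomerase relieves stress could therefore exaggerate its role or invent one.

Estradiol can in fact reduce BiP3 and spliced bZIP60 induction in MEcPP-stressed plants that have no estradiol-inducible construct. The mechanism is unknown, and silencing and MEcPP stay intact, so those checks offer no protection. We could conclude only that the treatment lowers BiP3.

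From the outset, replace the unstressed groups with the parental silencing line given DEX plus vehicle and DEX plus estradiol. Test the genotype × estradiol interaction on log2 expression. Similar drops in both lines would give no evidence of an isomerase effect.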